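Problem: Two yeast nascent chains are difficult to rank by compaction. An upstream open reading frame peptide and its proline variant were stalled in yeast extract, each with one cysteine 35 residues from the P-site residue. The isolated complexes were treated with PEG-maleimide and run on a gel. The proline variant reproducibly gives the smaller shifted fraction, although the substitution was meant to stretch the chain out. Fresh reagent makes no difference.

Likely cause: Both cysteines may already be outside the tunnel. Labelling there levels off at a value peculiar to each construct, and an extended chain can level off at roughly half the value of a compact one. Equating a weak shift with burial can therefore reverse the ranking.

Remedy: Make single-cysteine versions of both peptides at 20, 25, 30, 35, 40 and 45 residues from the P site, and label them identically. Calculate shifted/(shifted + unshifted) after background subtraction. Add positions if either series lacks a low inner floor or a level outer plateau. Divide each series by its own plateau and find the interval where it crosses one half. The chain that crosses farther from the P site has more residues protected and is more compact.

Checks: Protected cysteines should gain label after RNase release, though perhaps only to about half. This approach rests on one bacterial peptide, so calibrate it with compact and extended references on yeast ribosomes. Until the scan is done, report position 35 as accessibility only.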